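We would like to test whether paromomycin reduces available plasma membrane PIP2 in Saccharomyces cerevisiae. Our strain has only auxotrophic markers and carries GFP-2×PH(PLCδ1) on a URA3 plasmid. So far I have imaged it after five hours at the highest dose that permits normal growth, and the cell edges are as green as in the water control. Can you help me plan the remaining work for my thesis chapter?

Unchanged edges are what you could see even if paromomycin works, since the probe probably wins the competition for PIP2 at normal levels. Build the chapter around partial depletion by galactose-inducible p110α, choosing its strength for each assay.

For imaging, transform in myristoylated p110α or its kinase-dead control. Skip p110α-CAAX, which depletes too much. Shift raffinose cultures to 2% galactose for five hours, with or without drug. Verify that active enzyme alone gives intermediate labeling, and otherwise adjust induction. Score more than 100 cells in each of the four groups, in at least three experiments. Look for a larger untreated-minus-treated drop in the active strain, and tally membrane spots separately.

For growth, use the harmless soluble p110α without reporter. Spot serial dilutions on glucose and galactose with a tolerated drug dose, looking for greater inhibition than in kinase-dead cells on the same plate. Repeat with PLC1 overexpression against empty vector. Congo red should show no such interaction.

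Include neomycin at 2–5 mg/mL, since it is the only compound behind this approach, and quantify total PIP2 before claiming sequestration.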